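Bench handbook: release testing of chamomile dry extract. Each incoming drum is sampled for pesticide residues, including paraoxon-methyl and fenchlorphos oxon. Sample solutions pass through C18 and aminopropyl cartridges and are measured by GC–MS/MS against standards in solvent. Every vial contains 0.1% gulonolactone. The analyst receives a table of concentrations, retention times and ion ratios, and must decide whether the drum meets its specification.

1. Distrust passing results for these two oxons. They can read about half their true level, possibly because matrix and gulonolactone together suppress them while other analytes improve.
2. Lacking recovery data, provisionally double both readings. Hold drums reading above roughly half the limit, since they may exceed it.
3. Compare spiked, cleaned extract with solvent standards, with and without gulonolactone, because the effect is unconfirmed in chamomile.
4. If suppressed, requantify without protectant or with matrix-matched standards. Verify 70–120% recovery and RSD of at most 20% using independent spikes at the limit, because ion ratios can miss this bias.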